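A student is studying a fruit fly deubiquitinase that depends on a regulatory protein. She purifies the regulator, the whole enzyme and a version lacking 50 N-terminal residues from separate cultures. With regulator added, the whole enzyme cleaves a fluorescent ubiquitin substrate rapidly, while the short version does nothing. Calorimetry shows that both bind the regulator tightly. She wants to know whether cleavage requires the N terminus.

1. The usual approach is to validate mixing on the whole enzyme and then trust it for deletions. What is the flaw?

It assumes both tolerate being made alone. The regulator may mask an aggregation-prone patch. The whole enzyme may recover by recruiting it through the N terminus, whereas the deletion needs protection from synthesis onward. Tight binding does not prove a working fold.

2. What experiment should she do?

She should co-express each version, above all the short one, with the regulator. She then isolates the complexes through a C-terminal enzyme tag, gel filters away aggregates and measures both subunits against gel standards. She assays these beside the mixed samples with equal enzyme and saturating regulator, normalizing to whole enzyme from the matching route. Regulator alone and a co-expressed inactive mutant serve as blanks.

3. How should she interpret it?

Activity only after co-expression means the N terminus is unnecessary for cleavage and probably assists assembly. Failure by both routes suggests a true requirement, provided the complex is soluble and unaggregated. If no regulator co-purifies, she should investigate binding or folding.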